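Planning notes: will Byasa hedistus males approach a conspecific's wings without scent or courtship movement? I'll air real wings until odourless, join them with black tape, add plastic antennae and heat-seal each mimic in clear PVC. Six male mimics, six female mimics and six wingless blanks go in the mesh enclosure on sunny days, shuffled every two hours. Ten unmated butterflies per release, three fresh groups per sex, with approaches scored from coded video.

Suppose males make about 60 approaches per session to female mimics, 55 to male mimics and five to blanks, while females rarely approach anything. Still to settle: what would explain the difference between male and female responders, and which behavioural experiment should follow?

I'll start with what the construction does to the wings. Airing removes volatiles but may leave cuticular lipids, and odourless to me needn't mean odourless to a butterfly. Sealing, however, blocks contact and should greatly reduce any remaining scent. The tape, antennae and PVC add their own odour, dark surfaces and glare. Could those attract males? Provided the blanks contain the same materials, five approaches against 55 to 60 makes that a small contribution.

I also wonder whether the PVC filters ultraviolet or the sealing heat alters the scales. Heat confined to the margins should spare the wings, and clear film preserves the dark shape and visible markings. It could blunt a subtle difference between the sexes, so I wouldn't claim that they look identical to a male. But to overturn the main result, it would have to create strong attraction to otherwise unattractive wings, which seems unlikely.

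I would therefore conclude that the sight of wings is enough to draw males without scent or courtship movement, with little sign of sex discrimination on approach. The likeliest explanation for the difference between responders is their mating roles. Males patrol and inspect anything resembling a mate, since a mistaken inspection is cheap, whereas females generally choose once courted. Rare female approaches therefore don't imply poor vision or failed recognition.

Next I would test whether scent determines what males do after arriving. I'd cross male and female mimics with male extract, female extract or solvent alone, presented on an identical carrier outside the PVC, and include scented blanks. I'd score hovering time, contact and copulation attempts per approach. I expect similar initial approaches to both wing types, but more sustained courtship where female scent is present.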